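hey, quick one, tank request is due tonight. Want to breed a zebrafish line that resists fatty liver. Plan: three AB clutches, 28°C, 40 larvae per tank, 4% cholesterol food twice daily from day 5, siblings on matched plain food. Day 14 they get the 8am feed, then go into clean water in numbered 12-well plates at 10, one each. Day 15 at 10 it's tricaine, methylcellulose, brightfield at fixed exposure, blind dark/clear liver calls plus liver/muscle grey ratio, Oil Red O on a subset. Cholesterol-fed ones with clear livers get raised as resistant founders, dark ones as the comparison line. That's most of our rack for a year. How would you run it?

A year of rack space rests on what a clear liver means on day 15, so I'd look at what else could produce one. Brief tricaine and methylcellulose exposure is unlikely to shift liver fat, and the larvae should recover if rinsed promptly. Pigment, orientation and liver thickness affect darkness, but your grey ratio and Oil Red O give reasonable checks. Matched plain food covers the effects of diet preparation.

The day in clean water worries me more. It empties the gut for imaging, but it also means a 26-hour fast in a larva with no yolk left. Fat stores may still be shifting, so would a liver that is clear on day 15 stay clear a day later? Fasting can both burn liver fat and bring more in, so principles alone don't give the direction. What has been found experimentally is that cholesterol-fed livers go on darkening. About a quarter are clear after one day's fast, but very few after two, though those proportions are rough. You risk filling the rack with ordinary responders scored too soon.

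I'd leave the larvae unfed in their numbered wells and image again on day 16 at 10, about 48 hours after plating. Fast the plain-fed siblings equally and check that they stay clear, since starvation itself can cause fatty liver. Raise only cholesterol-fed fish still clear on day 16 as resistant candidates, and request space for just a few.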